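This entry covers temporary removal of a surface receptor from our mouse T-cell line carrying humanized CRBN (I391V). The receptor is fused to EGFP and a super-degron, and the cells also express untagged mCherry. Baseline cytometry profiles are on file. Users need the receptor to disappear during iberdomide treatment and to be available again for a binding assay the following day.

1. Titrate 0.03, 0.1, 0.3, 1, 3 and 10 nM for 6 h, because excess drug undermines washout. With wild-type mouse CRBN, tagged EGFP rebounds at 3 h after 0.1–1 μM and drops by 6 h, even when rewashed. At 10 nM it disappears almost as fast and regains about 70% from 3 through 24 h. Humanized cells may be 10–100 times more sensitive.
2. Confirm receptor loss, since those reporter kinetics may not transfer to a membrane protein.
3. Rinse cells from each dose into drug-free medium. Keep washed vehicle and continuously dosed controls to distinguish recovery from handling effects.
4. Read before dosing and at 0, 3, 6 and 24 h after rinsing, because stopping at 3 h hides relapse.
5. Divide (EGFP − background)/mCherry by its vehicle value, using geometric means of mCherry-positive cells, to correct for expression differences.
6. Select the lowest sufficient dose whose later readings roughly match or exceed its 3 h reading, since the assay needs lasting recovery. Correct any relapse by reducing the dose first.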